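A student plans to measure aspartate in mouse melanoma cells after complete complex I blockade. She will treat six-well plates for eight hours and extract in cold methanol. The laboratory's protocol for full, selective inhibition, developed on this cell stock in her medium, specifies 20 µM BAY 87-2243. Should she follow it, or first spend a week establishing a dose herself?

Model answer: She is inheriting a number, and inherited expectations mislead when their source differs from the new case in a property they depend on. A protease site alteration tolerated in a test tube, for example, can nearly stop cutting inside cells, probably because a neighbouring domain already hinders access. Likewise, 1 µM BAY 87-2243 can fully block human cancer lines while leaving mouse melanoma cells respiring.

That error requires a change of model, and there is none here. The protocol was developed on her cells in her medium.

The right complex I dose is the lowest that abolishes uncoupled respiration in the cells being used, with specificity judged by knockouts and not by how large the number seems. Her laboratory has already settled dose and selectivity. She should use 20 µM and proceed.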